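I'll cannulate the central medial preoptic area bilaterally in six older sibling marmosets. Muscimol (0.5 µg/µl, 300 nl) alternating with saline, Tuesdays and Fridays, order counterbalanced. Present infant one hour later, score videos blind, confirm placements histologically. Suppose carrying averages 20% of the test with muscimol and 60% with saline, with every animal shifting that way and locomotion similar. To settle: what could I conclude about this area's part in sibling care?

I could conclude that normal activity in and immediately around the central medial preoptic area is needed for older siblings to carry infants at their usual level, provided histology confirms the placements. Inhibiting it cuts carrying by 40 percentage points, or two thirds.

The evidence is strong because each animal is its own control and all six shift the same way, which gives a two-sided sign test P of about 0.03. Saline sessions share the surgery, handling and infused volume, and scoring is blind. Similar locomotion makes sedation or motor impairment a poor explanation.

Could muscimol linger into the next saline session? Each side receives 150 ng, and a dose like that acts for hours, with recovery expected by about the next day. My sessions are 72 or 96 hours apart, which leaves ample time. Any residual suppression would also lower carrying on saline days and shrink the difference, so it could not create this result. Counterbalancing and alternation spread the effects of practice and infant age across both treatments. The Tuesday and Friday schedule can stay.

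The wording should match what the method resolves. A 300 nl infusion acts over roughly a millimetre or so, which is why I would attribute the effect to the region centred on the tips. The remaining 20% could reflect incomplete inhibition or support from other circuits. Carrying time also combines willingness to pick up the infant with tolerance of it once it is clinging, so the claim concerns carrying as a whole.

For the write-up: "Reversible bilateral inhibition centred on the central medial preoptic area reduced infant carrying by older siblings from 60% to 20% of the test, without an evident change in locomotion, indicating that ongoing activity in this region supports sibling care."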